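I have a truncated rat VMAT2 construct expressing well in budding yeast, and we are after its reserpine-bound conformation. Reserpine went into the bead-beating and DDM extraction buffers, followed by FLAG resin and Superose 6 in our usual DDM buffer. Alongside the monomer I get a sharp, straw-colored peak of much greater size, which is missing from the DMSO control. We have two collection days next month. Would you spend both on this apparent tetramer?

Spend one on that fraction as it stands and one on the same fraction freshly loaded with reserpine. Early drug can be absent by the end of purification, however irreversible it seems in vesicles. Other groups' results differ, and this pair will settle it for your construct.

For loading, hold the purified material on ice for two hours with 100 µM reserpine, keeping drug in excess over protein. A proton gradient speeds binding, but you can do without one.

Meanwhile, drop the tetramer label. The shift establishes neither stoichiometry nor bound drug, and the color suggests a host protein such as cytochrome c oxidase. Run a gel and search mass spectra against the yeast proteome. If the assembly is homogeneous, keep it and the early dose, since its bulk helps alignment.

Start the early-only map from an empty, lumen-facing, partially occluded model. In the reloaded map, look for cytoplasmic opening together with reserpine density. Finally, test any partner by colocalization and co-immunoprecipitation, and check for distortion against partner-free structures.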